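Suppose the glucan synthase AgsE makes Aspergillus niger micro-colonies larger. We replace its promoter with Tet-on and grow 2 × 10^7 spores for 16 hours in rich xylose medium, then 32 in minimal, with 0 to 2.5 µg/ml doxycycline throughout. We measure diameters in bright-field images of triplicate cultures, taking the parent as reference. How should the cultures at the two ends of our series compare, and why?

The chain runs from doxycycline to agsE transcription, then to α-1,3-glucan in the wall, adhesion between germlings and hyphae, and finally micro-colony diameter. Because Tet-on replaces the native promoter, the culture without doxycycline has lost its normal agsE expression and should resemble a deletion strain. Promoter leak would have to supply a substantial share of native expression to erase that difference, which is unlikely for a system that is generally tight in A. niger.

The inducer could be lost along the way through degradation or binding to metal ions in the medium. However, it is present from germination, when much of the aggregation occurs, and is supplied again in the minimal medium at 16 hours. Glucan already deposited also remains in the wall. A dose of 2.5 µg/ml lies within the usual responsive range of Tet-on and well below concentrations expected to impair fungal growth. Partial loss might weaken induction, but should not abolish it.

The colonies must then survive transfer and be counted. Sieving or an image size threshold could leave out the smallest colonies and loose hyphae, raising the apparent mean mainly in the uninduced culture. That would narrow the contrast, but would hide it only if most of that population were discarded. Ordinary recovery of the whole culture makes this unlikely.

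Cultures without doxycycline should therefore form smaller micro-colonies than the parent, probably in greater numbers, while those at 2.5 µg/ml should form clearly larger ones than the uninduced cultures. Induction restores the adhesive glucan, gathering more germlings into each colony without necessarily increasing total biomass. Diameters at the top dose should move towards the parental value. Whether they reach or exceed it depends on the strength of induced Tet-on relative to the native promoter, which the dose alone does not establish.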